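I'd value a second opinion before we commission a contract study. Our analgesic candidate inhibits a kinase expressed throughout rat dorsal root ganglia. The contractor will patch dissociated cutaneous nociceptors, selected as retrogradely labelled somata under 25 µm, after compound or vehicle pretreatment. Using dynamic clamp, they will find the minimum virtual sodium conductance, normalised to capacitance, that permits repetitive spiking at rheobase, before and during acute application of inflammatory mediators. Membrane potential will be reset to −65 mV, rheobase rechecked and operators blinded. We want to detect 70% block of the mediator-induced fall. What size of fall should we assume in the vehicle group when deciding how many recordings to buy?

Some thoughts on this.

The tempting assumption is a large fall, because inflammatory mediators reliably sensitise small nociceptors. But I need to know how much of that sensitisation would reach this particular measurement.

Mediators can depolarise the cell, lower rheobase and increase firing during strong stimulation. Resetting to −65 mV removes the depolarisation, and rechecking rheobase compensates for the lower threshold. What remains is the distance between firing once and firing repetitively at threshold, which depends on the balance of subthreshold inward and outward currents. Enhancement of a relatively high-threshold current such as Nav1.8 could sensitise a cell while barely moving that balance.

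Next I consider which cells get recorded. Small somata tend to be closer to repetitive firing than large ones, so they need little added conductance and have little room to fall. Any that already fire repetitively have no positive threshold to measure, and excluding them could remove the most excitable cells. Cutaneous labelling also admits many nonpeptidergic neurons, whose mediator responses need not resemble those of peptidergic ones. Expression of the kinase throughout the ganglion doesn't tell me that this endpoint will move in this subset.

Blinding handles operator bias, and capacitance normalisation handles most of the size variation. Drift during whole-cell recording should be modest with acute application, though it would matter against a tiny signal. None of these safeguards creates an effect to block. Since recording numbers scale with the inverse square of the effect, a fall one third of that assumed would need nine times as many cells.

I would therefore plan on the vehicle fall being near zero until measured. I am moderately confident that it will be too small to support a test of 70% block, and I cannot defend a specific percentage. Buy only a pilot without compound, comparing mediators with sham application in perhaps a dozen cells each, and commission the main study only if that shows a clear fall, using its lower confidence bound for sizing.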